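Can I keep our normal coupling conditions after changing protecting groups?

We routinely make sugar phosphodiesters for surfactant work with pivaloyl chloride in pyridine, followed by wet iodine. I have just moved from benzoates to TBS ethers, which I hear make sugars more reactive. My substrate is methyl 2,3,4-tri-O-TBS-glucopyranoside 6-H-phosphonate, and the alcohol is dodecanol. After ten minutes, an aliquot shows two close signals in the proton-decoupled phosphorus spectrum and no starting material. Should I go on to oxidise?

Paired signals arise because coupling makes phosphorus a stereocentre, giving two diastereomeric H-phosphonate diesters. Both oxidise to the same phosphate.

Sugar reactivity matters when the H-phosphonate is anomeric. Pyridine can then displace it to form an N-glycosyl pyridinium salt, and 2,6-lutidine is the appropriate solvent. Yours is on O-6, with a methyl glycoside at C-1, so that concern does not apply.

Carry on in pyridine. Add about 1.5 equivalents of iodine in 98:2 pyridine/water, wait until the pair gives way to one signal, and quench with thiosulfate as usual.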